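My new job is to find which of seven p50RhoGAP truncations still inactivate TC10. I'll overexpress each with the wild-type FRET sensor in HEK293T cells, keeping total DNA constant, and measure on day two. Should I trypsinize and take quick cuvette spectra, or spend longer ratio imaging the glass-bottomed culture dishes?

The quick route uproots the cells just before I ask what they normally do. Anything alive can react to preparation, and I'd be recording the aftermath. I'm reminded of chick retina, where a cut corner, probably by injuring the tissue slightly, can start a wave that dampens light responses everywhere.

My equivalent of that cut is trypsinization, known to take this sensor from nearly maximal to baseline without any added GAP. Working and dead truncations would look alike, and I'd learn nothing about which regions matter.

So I'll image the cells attached, on coated glass, over three independent transfections. Before scoring truncations, I need sensor alone to read near an active mutant, and full-length p50RhoGAP to bring it towards an inactive one. Suspensions can wait until I'm looking for activation by GEFs.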